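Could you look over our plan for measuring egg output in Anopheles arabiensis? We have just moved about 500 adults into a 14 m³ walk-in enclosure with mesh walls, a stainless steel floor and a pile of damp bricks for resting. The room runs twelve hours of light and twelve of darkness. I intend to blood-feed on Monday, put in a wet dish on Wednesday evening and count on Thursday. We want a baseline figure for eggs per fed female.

The usual approach is to leave the dish in darkness and treat its contents as the whole output, but that misses anything laid elsewhere. In large cages with shiny floors, the close relative Anopheles gambiae often lays on the metal, probably mistaking it for water. The remedy is a dim light on the dish all night. That rests on limited practical experience with gambiae, so validate it for your species before fixing a baseline.

1. Cover a soaked sponge with filter paper in a 16 cm Petri dish, and set it beside the bricks before dusk.
2. Mark and clean several floor patches of known area.
3. On alternate collections, aim a cool lamp at the dish until morning, just bright enough to pick it out. Leave the room cycle unchanged.
4. Count dish and patch eggs. Multiply the patch total by floor area divided by sampled area to estimate floor eggs.
5. Calculate capture as dish eggs / (dish eggs + floor eggs).

If lighting improves capture, adopt the dimmest setting that works well. Include floor eggs when reporting output per fed female.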